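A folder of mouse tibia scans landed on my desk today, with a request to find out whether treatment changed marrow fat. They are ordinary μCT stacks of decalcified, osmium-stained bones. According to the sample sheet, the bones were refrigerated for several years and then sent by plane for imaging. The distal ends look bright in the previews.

Osmium can only report fat that stayed in the bone. Old, shipped tibiae can split proximally and spill marrow, though the cause is unsettled. That could erase a treatment effect while leaving those distal ends just as bright. So my first job is to examine every cortex in cross-section, blinded, marking breaches with missing or escaping marrow. Next I'll set breached bones against intact ones of the same sex and treatment, expecting a proximal and total deficit but no distal one. My proximal and total conclusions will rest on intact bones alone.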